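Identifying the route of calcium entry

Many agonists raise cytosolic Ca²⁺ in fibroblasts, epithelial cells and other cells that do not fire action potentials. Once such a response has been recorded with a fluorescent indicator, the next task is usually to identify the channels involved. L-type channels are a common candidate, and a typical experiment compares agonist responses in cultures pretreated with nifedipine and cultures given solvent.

Unrecorded pretreatment can mislead, because nifedipine itself sometimes raises Ca²⁺, lifting the baseline or depleting stores in ways that resemble block. How widely this occurs is uncertain, so each preparation needs checking.

Begin with 50 mM KCl in place of equimolar NaCl. If agonist-responsive cells show no entry, L-type involvement is improbable. Otherwise, record two drug-free minutes and the complete five-to-ten-minute wash-in of 1 µM nifedipine, alongside vehicle. A rise disqualifies the drug. Add agonist only after a flat trace, and require the blocker to reduce both responses.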